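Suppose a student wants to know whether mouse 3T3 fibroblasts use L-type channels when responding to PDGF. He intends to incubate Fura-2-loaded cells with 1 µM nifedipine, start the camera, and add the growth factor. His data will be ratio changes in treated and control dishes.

**What could his design miss?** It could miss a rise caused by nifedipine itself, confounding apparent block. This happens in WI-38 fibroblasts and is worth checking in 3T3 cells.

**How should he check?** He should capture two untreated minutes, then apply drug or vehicle with the experiment's full duration and lighting.

**What if only nifedipine raises the ratio?** He should discard it and try depolarising with about 50 mM KCl in place of equal NaCl, an approach unproven here. He should accept L-type involvement only if an unrelated blocker, silent by itself, reduces both potassium-evoked entry and the PDGF response.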